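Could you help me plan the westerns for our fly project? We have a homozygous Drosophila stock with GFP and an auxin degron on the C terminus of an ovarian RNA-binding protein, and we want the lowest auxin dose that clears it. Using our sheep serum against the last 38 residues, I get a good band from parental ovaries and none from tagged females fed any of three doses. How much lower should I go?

Calling all three doses effective could commit you to a treatment that does nothing. Those lanes would also be empty if the tag prevented your serum from binding, which can happen despite an intact, denatured tail. Nobody can give you reliable odds, so settle it before titrating.

1. Dissect parental and tagged females, each fed either vehicle or your highest dose.
2. Blot the set in duplicate, using the sheep serum and an N-terminal antibody. Anti-GFP can substitute, although it cannot rule out untagged protein.
3. Read the vehicle-fed tagged lane first. You need a band at the native position plus the mass of the entire tag. Continue with whichever antibody shows it. A serum that misses it can only report native protein, and two blank blots leave expression in doubt.
4. Now titrate. The fraction removed is 1 − (auxin signal / vehicle signal), corrected for loading and measured within the linear range. Dilute vehicle-fed tagged extract to learn how little you can detect.
5. Watch for lower bands, since a cleaved domain may outlive the degron.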